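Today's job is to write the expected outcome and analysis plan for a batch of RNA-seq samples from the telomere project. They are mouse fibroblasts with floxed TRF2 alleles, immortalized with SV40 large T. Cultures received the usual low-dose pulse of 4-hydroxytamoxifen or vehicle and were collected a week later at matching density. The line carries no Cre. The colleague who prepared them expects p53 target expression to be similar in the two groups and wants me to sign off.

When would I dispute a flat prediction in large T cells? I would do so if they faced severe, lasting damage. Their p53 is inhibited but still there, and a week without TRF2 can bring up its targets and halt growth.

These cells have no Cre, though. The drug has no recombinase to activate, so the floxed alleles stay intact, TRF2 is still made, and the telomeres stay capped. Nothing here supplies the sustained damage signal that would challenge large T. This batch simply measures what a pulse of the inducer does by itself.

My colleague's expectation is therefore right. I will write that Cdkn1a, Mdm2 and the wider p53 program should be about the same in both groups, with continued proliferation. The analysis can be the standard one: check library quality, normalize the counts, compare drug with vehicle, and control the false discovery rate. I will report any differences as effects of the drug treatment, and I can sign off this afternoon.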